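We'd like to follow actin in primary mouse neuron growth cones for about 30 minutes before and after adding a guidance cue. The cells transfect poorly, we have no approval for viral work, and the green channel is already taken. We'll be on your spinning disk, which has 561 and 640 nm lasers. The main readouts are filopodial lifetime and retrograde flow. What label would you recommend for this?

I'd use SPY650-FastAct, imaged with the 640 nm laser. It is cell permeable, so it needs no transfection, and it labels fast-turning-over actin better than SiR-actin, which favours stable bundles. It can still affect dynamics, so use as little as you can.

1. Start with the supplier's 1:1000 dilution, alongside 1:2000 and 1:4000, for one to two hours in conditioned medium. Choose the lowest dose that gives trackable texture, since patchy labelling helps flow measurements.
2. Leave the probe in during imaging and match its concentration in the cue solution, so that addition doesn't change the signal.
3. Image one plane at 100x and 37 °C, with focus lock and CO2 or a suitable buffered medium. Start with low power and 100 to 200 ms exposures.
4. Take a frame every 5 to 10 seconds for lifetimes, with two-minute bursts at 2-second intervals before and after the cue for flow. Draw kymographs along filopodial bundles, expecting a few microns per minute.
5. Compare labelled and unlabelled growth cones in transmitted light. If filopodial lifetime, advance or the cue response changes, lower the dose.
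6. Run a vehicle addition over the full hour, because both fluid movement and light damage can mimic a repulsive cue.

The probe may miss the newest actin at filopodial tips, so score lifetimes from interleaved DIC or phase images, or add a dilute membrane dye such as CellMask Orange at 561 nm.

If labelling is too weak, try SiR-actin at 50 nM or less, checking carefully for slowed flow. If both probes disturb the cones, nucleofect freshly dissociated neurons with Lifeact-mScarlet and pick dim cells. Even 5% efficiency is plenty when you only film a few cones per dish. Lifeact can alter actin dynamics too, so repeat step 5 against untransfected neighbours.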